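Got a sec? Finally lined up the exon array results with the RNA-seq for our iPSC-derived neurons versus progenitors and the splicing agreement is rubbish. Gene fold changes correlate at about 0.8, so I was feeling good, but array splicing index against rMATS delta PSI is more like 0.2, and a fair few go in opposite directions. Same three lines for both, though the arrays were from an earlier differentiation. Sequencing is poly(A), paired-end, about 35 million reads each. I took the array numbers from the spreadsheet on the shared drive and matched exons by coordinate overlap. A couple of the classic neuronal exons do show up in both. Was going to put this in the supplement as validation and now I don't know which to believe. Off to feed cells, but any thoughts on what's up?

I'd suspect the comparison before either dataset. Exon-level agreement is normally much worse than gene-level agreement, and correlating all exons mostly compares noise with noise. The shared neuronal exons suggest both platforms are seeing real biology.

Start with those classic exons and check their signs. rMATS reports sample 1 minus sample 2, and the spreadsheet may run the other way, although a global flip wouldn't explain mixed directions. Find out whether its splicing index is logged and gene-normalized, and which genome build it uses, because older array annotations are often hg18 or hg19. Ask how it was summarized, too. IterPLIER gene estimates tend to change more than PLIER exon estimates, so that pairing makes exons look skipped in up-regulated genes and included in down-regulated ones. The sign is a negative slope when you plot splicing index against gene log fold change. If you see that, or nobody knows how the sheet was made, rerun the CEL files with RMA at both levels, though that alone may not improve agreement.

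Loose matching is the likeliest fixable problem. An overlapping probeset can sit in a flanking exon or the shared part of an alternative splice site, and one exon can match several rMATS events. Keep only cassette exons, require the probeset to lie wholly inside the exon on the correct strand, and take the best-covered event for each. Many neuronal microexons have no usable probes.

Next, require about 20 junction reads per sample and array detection above background in at least one cell type, with the gene expressed in both. Set aside genes changing more than about threefold, since they distort the splicing index. Then take rMATS events with FDR below 0.05 and absolute delta PSI above 0.1, and count how many agree in direction. That's fairer than correlation, as the splicing index is a log ratio and delta PSI is a difference.

If agreement is still near half, the separate differentiations become the main suspect, because splicing tracks neuronal maturity. Compare PTBP1, PTBP2 and maturation markers between them. RT-PCR across about ten exons, including discordant ones, on RNA from both differentiations will separate biology from platform.

Meanwhile, I'd believe well-covered RNA-seq junction calls. If the filtered set agrees, present it as support from an independent differentiation and state the filters. Otherwise, use the RT-PCR as your validation.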